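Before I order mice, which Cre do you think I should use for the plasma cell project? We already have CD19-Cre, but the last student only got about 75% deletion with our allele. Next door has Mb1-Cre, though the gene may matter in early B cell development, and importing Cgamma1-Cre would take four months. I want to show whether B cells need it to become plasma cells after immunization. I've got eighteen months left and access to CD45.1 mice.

I'd use your CD19-Cre and start breeding now. Importing Cgamma1-Cre and crossing for two generations would take nine or ten months before the first immunization, while Mb1-Cre could leave you with a developmental defect that obscures the answer.

Deletion of 75% is workable if you measure selection. Sort naive B cells, germinal center cells and plasma cells, and quantify the intact allele in each. If undeleted cells take over specifically among plasma cells, that supports a requirement, even when antibody titers look normal.

For the main experiment, make 50:50 marrow chimeras using CD45.1 cells and either floxed CD19-Cre or CD19-Cre-only cells. Keep Cre heterozygous, since it disrupts Cd19. Use six to eight recipients per group, wait eight weeks, and immunize with 50 to 100 µg NP-KLH in alum. Examine spleen on days 7 and 14 and marrow after day 28, normalizing the CD45.2 contribution to naive B cells in each mouse. Meanwhile, a four-day LPS culture with a division dye and CD138 staining will help separate proliferation from differentiation.

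Mb1-Cre becomes the better choice if escapees overwhelm the analysis and development proves normal, so set up one backup cross. Import Cgamma1-Cre now only if your claim must specifically concern deletion after activation.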